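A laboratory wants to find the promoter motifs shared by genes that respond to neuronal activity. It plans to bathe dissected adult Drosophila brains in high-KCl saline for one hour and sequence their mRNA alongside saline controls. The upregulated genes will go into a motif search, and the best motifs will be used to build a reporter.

Most people would keep the customary hour, but that timing suits optogenetic and thermogenetic firing. KCl induces genes more slowly. At 60 minutes, the activity markers hr38 and sr have only roughly doubled and stress genes dominate, so the search may return heat-shock motifs. Instead, incubate continuously for 90 minutes in 85–90 mM KCl, with NaCl reduced equally, and lyse immediately alongside time-matched controls. Evidence for this timing is limited, so before searching, check that hr38 is clearly induced and that stress genes no longer dominate.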